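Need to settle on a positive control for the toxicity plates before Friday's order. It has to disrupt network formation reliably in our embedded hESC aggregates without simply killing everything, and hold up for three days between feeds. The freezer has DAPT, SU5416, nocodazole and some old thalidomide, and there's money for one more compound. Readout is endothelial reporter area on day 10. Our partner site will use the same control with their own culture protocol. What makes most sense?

I'd buy nintedanib. It blocks VEGF, FGF and PDGF receptors, so it should transfer better than SU5416 if your partner's medium relies more on FGF or serum.

Pilot 0.03, 0.1, 0.3 and 1 µM in 0.1% DMSO at both sites, each in its own medium, dosing from embedding on your real three-day schedule. Choose the lowest dose that at least halves reporter area while keeping viability above about 80%. Share single-use aliquots from one lot, and check morphology, since less area can also mean fewer endothelial cells differentiated.

SU5416 at 1 to 5 µM is a good free fallback if both protocols are VEGF-driven. Its effect is long-lasting, but watch for precipitation.

Skip the others: nocodazole is too toxic over days, and thalidomide hydrolyses within hours. DAPT can abolish vessels in medium with added VEGF and FGF2 yet leave their area normal without them, so it could work for you and fail for your partner.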